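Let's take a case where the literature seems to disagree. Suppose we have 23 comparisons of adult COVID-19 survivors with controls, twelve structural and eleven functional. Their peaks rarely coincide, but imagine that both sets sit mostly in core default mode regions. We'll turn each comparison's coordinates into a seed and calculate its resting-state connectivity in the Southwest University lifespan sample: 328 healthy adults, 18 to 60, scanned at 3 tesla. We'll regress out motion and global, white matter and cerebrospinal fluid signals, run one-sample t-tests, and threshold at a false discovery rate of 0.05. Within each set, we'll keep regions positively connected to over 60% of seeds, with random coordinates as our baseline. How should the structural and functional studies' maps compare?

What matters for this method is which network the peaks belong to. Posterior cingulate, medial prefrontal and angular regions lie centimetres apart, yet a seed in any of them recovers much the same connectivity pattern. Once a finding becomes a seed, the calculation also has no knowledge of whether it came from a structural or a functional study. Your cutoff requires eight of twelve structural seeds and seven of eleven functional seeds, which sets lying mostly in core default mode regions should meet.

You might worry that the result reflects the Southwest University sample, with its particular ages, population and scanner. To change the answer, though, those features would have to reorganize core default mode connectivity, which is among the most reproducible patterns in healthy adults. They are much more likely to alter connection strengths and boundaries modestly, and both sets pass through the same reference. A second connectome should therefore change mainly the margins.

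Another consideration is that, with 328 people, even weak correlations pass a false discovery rate of 0.05, so broad maps can overlap by chance. Global signal regression limits diffuse positive connectivity, however, and your random coordinates measure the remaining overlap. Drawn from grey matter with the same number of peaks per comparison, they should agree less consistently than seeds concentrated in one network.

You should expect the two maps to be substantially alike, both covering posterior cingulate and precuneus, medial prefrontal cortex and angular gyri, probably with lateral temporal cortex, and with more default mode involvement than your random baseline. Their edges will differ, since one comparison can move a region across the cutoff. The scattered peaks would thus be reconciled as falling within a shared network, as defined in healthy brains, although the maps alone would not show that its connectivity is altered in survivors.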